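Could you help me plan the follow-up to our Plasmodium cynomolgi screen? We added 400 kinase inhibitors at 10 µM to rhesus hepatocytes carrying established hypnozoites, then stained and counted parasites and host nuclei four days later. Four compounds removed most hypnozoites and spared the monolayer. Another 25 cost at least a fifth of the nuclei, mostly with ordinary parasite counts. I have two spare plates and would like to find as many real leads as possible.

Make room for those 25 alongside your four hits. A hypnozoite leaves the count only when it is cleared, which seems to require a functioning hepatocyte. At toxic doses counts can climb back toward vehicle, so a compound that works selectively at 1 µM may show nothing at 10 µM.

1. On the first plate, test all 25 at 1 and 0.1 µM, regardless of their original parasite counts.
2. Score inhibition as 100 × (vehicle − test)/(vehicle − positive control), and count nuclei throughout. Expect most to be nonselective.
3. On the second plate, run the four hits and any nontoxic dilution hits above about 75% through twelve threefold dilutions from 50 µM, in duplicate.
4. Record the dose causing 20% nuclei loss. Display points that are both toxic and rebounding, but omit them from the sigmoid fit.
5. Keep compounds that work reproducibly without nuclei loss.

The rebound is known from one P. vivax platform, and its mechanism is unproven. Check whether it accompanies host damage in your rhesus cultures.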